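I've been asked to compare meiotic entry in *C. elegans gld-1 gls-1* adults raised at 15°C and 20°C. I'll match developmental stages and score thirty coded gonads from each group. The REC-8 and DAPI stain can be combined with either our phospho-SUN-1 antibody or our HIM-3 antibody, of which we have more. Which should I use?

Both groups lack regulators of gene expression, and the score depends on an expressed protein. A broad perturbation can change a marker's abundance independently of what it marks. I recall that degrading the gene activators CBP and p300 can boost an introduced protein, possibly disguising its weaker chromosome binding. Here HIM-3 is the vulnerable signal and would read low, so I could report a block that doesn't exist.

In *gld-1 gls-1*, HIM-3 goes undetected even though cells enter meiosis, and why is unknown. I'll use phospho-SUN-1 at both temperatures, with wild type alongside. A positive gonad must show a drop in nucleoplasmic REC-8, crescent-shaped nuclei, and envelope phospho-SUN-1 beyond that boundary. Scattered stained nuclei alone won't count.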